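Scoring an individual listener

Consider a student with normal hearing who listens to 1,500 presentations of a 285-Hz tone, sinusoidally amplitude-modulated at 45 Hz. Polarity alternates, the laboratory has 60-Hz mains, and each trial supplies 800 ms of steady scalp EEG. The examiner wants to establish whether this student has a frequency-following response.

The stimulus has components at 240, 285 and 330 Hz, and following any of them qualifies. Although the outer two, called sidebands, are acoustically weaker, one may produce the only detectable response. Looking solely at the carrier would then miss a healthy responder.

Choose the targets beforehand. Here 240 Hz is a mains harmonic, leaving 285 and 330 Hz. Subtract the two polarity averages, because summing removes these components, and transform the unpadded 800-ms window. Express each target's power relative to the mean of 20 surrounding bins free of hum and other responses. Declare a response if either ratio is above 4.05, the F(2, 40) critical value at 0.05/2. Verify the rule on a matching number of silent epochs, and check leakage with the earphone tube clamped.

A pass at 330 Hz alone is compatible with normal hearing. Such cases seem uncommon and are thinly documented, so a second session is informative. Only when both targets fail, and noise and trial count have been reviewed, should the report read "not detected."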